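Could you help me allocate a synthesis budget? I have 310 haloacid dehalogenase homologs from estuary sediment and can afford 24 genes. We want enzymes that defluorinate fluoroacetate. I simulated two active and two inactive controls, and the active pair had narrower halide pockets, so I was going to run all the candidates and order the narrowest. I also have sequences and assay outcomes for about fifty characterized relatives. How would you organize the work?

Use those fifty assayed relatives to train a full-length sequence classifier, and let that set your order. Four controls can easily suggest a pocket cutoff by chance. Across this family, pocket width does not dependably separate the activities, so your filter could throw away good enzymes. Specificity also involves distant residues, particularly near the C-terminus, and does not follow clean clades.

Align the relatives and candidates with a structure-aware tool, preserving the ends. One-hot encode every column that varies, and grow a 1,000-tree random forest. Cross-validate the number of features per split, the node size and the splitting rule. Repeat stratified 80/20 splits, but also leave out whole clusters, because close relatives make accuracy look better than it is. Compare with assigning each enzyme its nearest homolog's activity. Should both fail, spread your order across clusters.

If prediction holds up, buy about twenty diverse high scorers, preferably above 0.8, and four with lower scores. The approach is only lightly validated, so assay all 24 on fluoroacetate and chloroacetate, then retrain with the outcomes.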